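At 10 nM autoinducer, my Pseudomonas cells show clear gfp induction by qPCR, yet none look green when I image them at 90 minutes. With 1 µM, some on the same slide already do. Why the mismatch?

Most likely, the 10 nM cells haven't accumulated enough mature GFP to see by 90 minutes. qPCR can detect a large fold increase from a tiny baseline, whereas imaging needs enough protein to outshine Pseudomonas autofluorescence, and maturation adds a lag. GFP builds up over hours, so weakly induced cells can become visible much later. Your 1 µM cells show that the reporter and optics work, but if only some are green at that dose, 90 minutes is probably early even for strong induction.

Timing and sensitivity vary between setups, and 1 µM may not saturate yours. To check, I'd repeat with 0, 10 nM, 100 nM, 1 µM and 10 µM in well-shaken liquid culture, imaging fresh samples at 1.5, 3, 5 and 7 hours alongside a reporterless strain. Wash the cells and mount them on agarose in PBS or minimal medium to reduce background from LB and pyoverdine. Use a bandpass GFP filter, focus in phase contrast to avoid bleaching, and set the exposure for the dim cells. Then measure background-subtracted intensities for a few hundred cells per sample. Try that on your existing images first, because a display scaled to the 1 µM cells can make a real signal look black.

If the RNA came from liquid culture but the imaged cells were induced on the slide, their conditions may also differ. An undosed pad dilutes the autoinducer, which matters far more at 10 nM, and a sealed coverslip limits the oxygen GFP needs to mature. Cells that brighten in liquid but not on the slide would point to this. Put autoinducer in the agarose and leave air around it, with separate pads for each dose.

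If the signal stays flat at seven hours, check whether your GFP carries a degradation tag such as ASV or LVA, which can keep weak expression permanently below detection. ASV-tagged GFP can still last for hours in some P. aeruginosa strains, so follow its decay in nutrient-free, signal-free buffer before blaming the tag. Also run a no-RT control if you haven't, since reporter DNA can distort the qPCR.

Should the induction be real but still too faint, try flow cytometry to pick up a small population shift, or switch to stable sfGFP with a stronger ribosome binding site.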